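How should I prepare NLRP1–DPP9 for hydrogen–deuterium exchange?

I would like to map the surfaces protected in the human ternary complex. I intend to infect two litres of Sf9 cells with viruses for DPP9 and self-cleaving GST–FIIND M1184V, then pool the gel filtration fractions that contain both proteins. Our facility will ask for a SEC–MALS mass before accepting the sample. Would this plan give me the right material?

DPP9 can pull down with FIIND and share its gel filtration peak without being in a ternary complex. Your two-virus Sf9 preparation is just such a case: it passes both tests, then reads as essentially DPP9 dimer by SEC–MALS.

The full assembly needs an entire FIIND, meaning ZU5 plus UPA, and a second, free UPA. Self-cleavage looks as though it should provide that piece, but free UPA is limiting in this coexpression. Perhaps ZU5 grips it too tightly, or perhaps it is degraded after release. FIIND alone binds DPP9 with a Kd of a few micromolar and exchanges rapidly, so that pair probably comes apart during the analytical run. Expressing UPA separately gives a complex that holds together.

1. Make a third virus encoding SUMO–UPA, with SUMO joined directly to NLRP1 residue 1213. The cells' own proteases remove SUMO and leave the native UPA N-terminus.
2. Coinfect with this virus, DPP9 and TEV-cleavable GST–FIIND covering residues 1064–1376. Stay with M1184V, which is almost all monomer. Wild type also assembles with added UPA, but its oligomers coelute with DPP9.
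3. Capture on glutathione resin, cut with TEV and run preparative gel filtration.
4. Reinject 50 µl of the complex fractions at 0.5–1.0 mg/ml on Superose 6 with MALS detection.
5. Look for a double peak and analyse its leading part. About 250 kDa fits a DPP9 dimer carrying one FIIND and one UPA, whereas about 200 kDa means DPP9 alone.
6. Not every lab gets the same outcome, so take a small culture without SUMO–UPA through the same steps. Drop the third virus only if this sample also contains the heavier species and you have verified what is in it.

Infect your two litres with all three viruses, and send the facility material that shows the 250 kDa species.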